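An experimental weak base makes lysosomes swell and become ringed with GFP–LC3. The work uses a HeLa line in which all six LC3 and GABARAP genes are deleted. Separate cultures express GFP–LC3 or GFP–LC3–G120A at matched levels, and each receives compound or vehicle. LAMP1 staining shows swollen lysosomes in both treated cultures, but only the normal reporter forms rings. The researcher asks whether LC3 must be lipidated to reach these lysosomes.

Start from what produces a ring. A reporter must be able to associate with the membrane, the membrane must exist, and there must be room for the reporter on it. A missing ring points to failed association only when the other two conditions hold.

In wild-type cells, the last condition is uncertain. Endogenous lipidated LC3 may be recruited ahead of G120A, which is a plausible but untested reason why the mutant can look diffuse there and still form puncta in ATG5 knockouts. Such cases call for testing both reporters in cells unable to lipidate LC3.

Here, however, the LC3 and GABARAP genes are deleted and the reporters are in separate cultures. The G120A cells contain no lipidated LC3 that could take the mutant's place. LAMP1 staining shows that the target membranes exist, and matched expression excludes a shortage of reporter.

The direct comparison therefore holds. For each reporter, calculate rings per treated cell minus rings per vehicle cell, and compare across independent experiments. An increase confined to normal GFP–LC3 supports a lipidation requirement in this line, without an added ATG5 knockout.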